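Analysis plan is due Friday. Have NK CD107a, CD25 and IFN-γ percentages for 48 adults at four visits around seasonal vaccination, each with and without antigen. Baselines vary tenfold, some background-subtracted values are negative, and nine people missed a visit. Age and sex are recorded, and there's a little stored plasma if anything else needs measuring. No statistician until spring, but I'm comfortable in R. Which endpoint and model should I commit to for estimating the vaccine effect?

I'd commit to the background-subtracted percentage of IFN-γ-positive NK cells, with one primary contrast between baseline and the visit you expect to be the peak, usually about two weeks after vaccination. Check which serum the cultures used, because anti-flu IgG in pooled human serum already drives CD107a and CD25, so both may barely change. Make the other markers and visits secondary, with Holm correction.

Keep the negative values, since setting them to zero biases the estimate. Using nlme, fit gls(response ~ visit + age + sex, correlation = corSymm(form = ~ visit_number | id), weights = varIdent(form = ~ 1 | visit), na.action = na.omit), with visit as a factor and baseline included as an outcome. This accommodates the differing baselines and retains all 48 people without imputation, assuming visits are missing at random. Use emmeans to report the change in percentage points with its 95% confidence interval.

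Prespecify a participant-level bootstrap interval if residuals are badly skewed. As a sensitivity analysis, model the unsubtracted positive and negative counts with a beta-binomial model in glmmTMB, testing visit by stimulation with random intercepts for participant and sample.

Use the plasma for CMV IgG, because CMV may explain some of the baseline spread and blunt the IFN-γ boost. Add it as a covariate and report changes by serostatus, keeping its interaction with visit exploratory.

If your hypothesis concerns antibody-driven degranulation, choose CD107a instead, testing paired pre- and post-vaccination plasma on the same cells, separately by vaccine type. These serum and plasma effects vary between labs, so pilot a few pairs first.

Without unvaccinated controls, describe the result as a change following vaccination, since seasonal infection could also contribute.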